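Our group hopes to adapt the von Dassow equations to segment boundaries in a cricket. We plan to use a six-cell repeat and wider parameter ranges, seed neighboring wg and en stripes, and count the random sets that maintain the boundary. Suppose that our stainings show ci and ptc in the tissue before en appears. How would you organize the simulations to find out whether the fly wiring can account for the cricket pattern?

Build that early expression into the starting state. It is tempting to leave everything except the stripes at zero, but in the four-cell fly model this misses most parameter sets that can form the pattern. Starting the ci and ptc subnetwork at steady state outside the en stripe, with WG equilibrated, gives some six times as many successes there. Your geometry and ranges differ, so the gain may differ too, but this is the place to begin. Otherwise you risk blaming the wiring for failures caused by the start.

1. Use the stainings to list which regulators precede en and which cells express them. I will assume that ci and ptc are broadly expressed.
2. Draw a parameter set. With EN and HH fixed at zero, set the rates of change of ci, CI, CN, ptc and PTC to zero and solve the five equations together. Repeat this for every draw, since the solution changes with the parameters.
3. Give those values to all cells outside the en stripe, including the wg cell. Keep the five species at zero inside the stripe. This step and the previous one deserve the most care.
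4. Set wg to 1 in one cell per repeat, and en and EN to 1 in the cell posterior to it.
5. Calculate the transport and decay steady state of intracellular and extracellular WG for your six-cell layout, and start both there.
6. Leave species that are not yet expressed at zero, integrate, and score the boundary.

This calculation supplies starting values without assuming that cricket embryos actually reach that steady state. To see how much it matters in your version, rerun a random subset with only the stripes seeded and compare the verdicts. Use the calculated start for the full screen, and judge the fly wiring on those results.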